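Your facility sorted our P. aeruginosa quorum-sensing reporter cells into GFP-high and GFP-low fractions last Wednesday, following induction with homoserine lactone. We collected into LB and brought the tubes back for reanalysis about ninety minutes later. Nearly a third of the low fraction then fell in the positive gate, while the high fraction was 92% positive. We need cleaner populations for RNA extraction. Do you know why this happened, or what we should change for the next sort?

Most likely the low cells were already induced and became brighter after sorting. Existing GFP keeps maturing, and ninety minutes in LB also allows new expression unless the cells are cold. The 92% positive high fraction suggests the sorter itself was working reasonably well. Closely spaced gates could also contribute, as could different settings if you reanalyzed on another instrument.

For the next sort, I would make these changes:

- Wash out the inducer, keep the sample and collection tubes at 4 °C, and replace LB with cold PBS for purity checks.
- Take roughly the dimmest and brightest 15%, leaving a wide gap, and run a dilute, filtered sample slowly to limit clumps and coincident events.
- Sort the RNA samples directly into RNAprotect Bacteria, keeping about two volumes per sorted volume, or into TRIzol LS at three volumes. Bacterial transcripts change within minutes.

In a short pilot, reanalyze the low fraction immediately on the sorter, then after ninety minutes in either cold PBS or LB. Positives that appear immediately indicate gating or sorting error, while a later rise indicates maturation or continued expression. Include an uninduced control to set the positive gate.

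If the drift persists, sort later after induction, once GFP better reflects expression. Even destabilized GFP(ASV) can turn over slowly in P. aeruginosa, so fluorescence may take several hours to plateau. This varies with strain and growth rate, so choose the sort time from a time course at your dose. Check RNA yield in the pilot too, aiming for at least a few million cells per fraction.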